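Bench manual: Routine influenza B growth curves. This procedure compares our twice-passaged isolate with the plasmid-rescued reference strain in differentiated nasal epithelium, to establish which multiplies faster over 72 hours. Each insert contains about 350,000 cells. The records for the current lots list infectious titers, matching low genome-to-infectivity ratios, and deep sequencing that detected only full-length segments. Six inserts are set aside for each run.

1. Read the lot records. When one stock carries extra defective interfering particles, it can look unfit even at MOI 0.01, which calls for a dose series anchored at 0.001. These lots have intact genomes and matching ratios, so one dose will do.
2. Infect three inserts per strain at the usual 0.01, or 3,500 infectious units each, which allows several rounds of replication.
3. Titrate daily washes and compare log titers as repeated measures, since each insert is resampled.
4. Report a consistent gap before the plateau as a strain difference, because stock quality is comparable.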